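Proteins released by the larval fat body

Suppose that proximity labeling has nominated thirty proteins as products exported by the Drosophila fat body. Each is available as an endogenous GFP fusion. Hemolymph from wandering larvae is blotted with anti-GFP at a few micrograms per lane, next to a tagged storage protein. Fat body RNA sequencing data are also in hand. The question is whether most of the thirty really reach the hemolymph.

Even a flawless list might leave half its lanes blank. GFP can hinder folding or secretion, processing can remove it, and background can hide scarce fusions. The plentiful storage protein shows only that the blot worked.

The essential addition is a panel of five or more independently established hemolymph proteins with similar endogenous tags. Match the candidates' range of abundance, size and processing, since an exclusively abundant panel will probably flatter the assay. Bleed, load and score all lines alike. Count a reproducible band of the expected size that is absent from untagged larvae and exceeds the leakage from an intracellular GFP line.

Keep blank panel members in the denominator. With k of n detected, thirty true candidates should yield about 30k/n detections, although a small panel makes this approximate. A similar count is compatible with a sound list but confirms no undetected protein. A much lower count suggests false candidates or easier controls. If no control appears, troubleshoot first.

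Do not assume the RNA data predict misses. Evidence is thin, so compare detected and undetected lines with a Mann–Whitney test.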